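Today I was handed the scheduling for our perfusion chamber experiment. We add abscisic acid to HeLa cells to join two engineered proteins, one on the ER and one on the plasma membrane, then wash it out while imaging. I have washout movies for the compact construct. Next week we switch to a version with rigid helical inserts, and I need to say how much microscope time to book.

Those inserts lengthen the bridge, so my old timings won't transfer. Effective concentration would suggest quicker release, but I should expect faster formation, larger patches, slower dissolution and a higher leftover plateau. Even compact tethers have washout half-times around an hour, so I'll book several hours. The size of the slowdown is uncertain, so I'll pilot both at matched expression and dose. I'll fit contact area to A(t) = P + (A_peak − P)exp(−kt), leaving P free, then compare ln2/k and how far P sits above baseline.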